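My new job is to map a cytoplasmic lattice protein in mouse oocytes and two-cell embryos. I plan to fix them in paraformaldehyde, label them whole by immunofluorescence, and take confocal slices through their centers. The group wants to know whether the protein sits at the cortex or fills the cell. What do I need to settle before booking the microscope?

The timetable matters most. I would normally leave the primary on overnight, but that gives some lattice proteins, including PADI6 and MATER, a false cortical ring around a faint interior. My schedule could manufacture one of the two answers I am choosing between. Storing fixed oocytes in buffer until morning can do the same.

So I need one clear day. I'll give fresh cells 30 minutes in 4% paraformaldehyde, wash, permeabilize for 30 minutes in 0.5% Triton X-100, and wash in blocking buffer. Primary and secondary each get one hour at room temperature, with washes after both.

Labs differ in what they find here, so I'll also divide one fixed batch three ways: stained promptly, held overnight before the short stain, and left overnight in primary. Imaging settings must match. A ring confined to the overnight groups points to the schedule, while one that survives prompt staining needs confirming in sections, where antibody meets the interior directly.

I'll collect in the morning and book the confocal for that evening.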